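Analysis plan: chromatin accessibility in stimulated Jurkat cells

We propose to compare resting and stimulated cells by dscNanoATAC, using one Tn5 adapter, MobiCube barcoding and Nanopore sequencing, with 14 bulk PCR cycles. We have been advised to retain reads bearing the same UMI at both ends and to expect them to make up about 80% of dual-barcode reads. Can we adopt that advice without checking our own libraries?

We will adopt retention as the default, but it needs a brief check. In GM12878 libraries amplified for 16 droplet and 16 bulk cycles, about four in five dual-barcode reads have identical UMIs, and treating them as artifacts forfeits around half of retained reads. Our shared chemistry makes similar behavior plausible. However, the proportion is not established for our cell line or cycle number, and matching tags cannot by themselves show that an insert is sound.

Each library will be processed as follows.

1. We will extract tags from both read ends and compare cell barcodes with the whitelist, removing reads that have no match or that name two different cells. We will not correct one tag copy from the other, since the benefit is unproven.
2. Before any clipping filter, which could hide abnormal read structures, we will sample about 100,000 reads. We will divide the number with identical UMIs by the number with two barcodes, then repeat the calculation with UMIs shuffled within each cell.
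3. We will confirm that the observed fraction far exceeds the shuffled one, that the matching UMIs are diverse, and that their inserts align once. Inserts followed by their reverse complement will be excluded, because their ends do not mark two transposition events.
4. We will carry forward reads with identical UMIs, reads with different UMIs and reads with one barcode.
5. We will retain primary alignments with mapping quality of 30 or higher and fewer than 150 bases each of soft and hard clipping.
6. We will deduplicate by cell barcode and mapping coordinates, using umi_tools with --per-cell and --ignore-umi.

A fraction other than 80% will not itself disqualify a library. We will report the value for each condition and include all matching reads that align once and pass these filters.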